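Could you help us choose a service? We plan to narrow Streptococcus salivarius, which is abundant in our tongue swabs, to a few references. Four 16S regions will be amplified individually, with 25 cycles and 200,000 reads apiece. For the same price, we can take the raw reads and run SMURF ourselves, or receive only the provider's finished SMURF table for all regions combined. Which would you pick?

People usually worry about losing a taxon in a thinly sequenced region, but an abundant species at that depth should be safe.

What catches my eye is that the finished table rests on a proportion that is asserted and never estimated. Pin one part of a fit at the wrong value, and the remaining parts shift to compensate. Muscle imaging has this problem: set the free diffusion of water too high, and the model returns fibres that are too thin but entirely believable.

In SMURF, the pinned part is a reference's equal contribution to each region it amplifies. When PCR favours your species in one region, references predicted to amplify only there can fill the gap, while sequencing errors attract near twins. You'd receive a believable list, with no way to tell whether it was padded.

Take the raw reads. The combined run matches counts, which is different from keeping the candidates common to all regions, and although it helps on average, a given species may be better resolved by one. Do five whole-community runs with identical settings, four single and one joint. Keep all S. salivarius groups, share each group's frequency evenly among its members, and normalize within the species. Report exp(−Σ p ln p) of those proportions for all five, and work provisionally from the least ambiguous.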